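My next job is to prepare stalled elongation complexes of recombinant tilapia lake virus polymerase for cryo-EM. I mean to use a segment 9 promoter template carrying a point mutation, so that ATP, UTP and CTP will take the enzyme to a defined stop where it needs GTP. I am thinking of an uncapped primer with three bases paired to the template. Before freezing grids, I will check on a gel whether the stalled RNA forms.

A third base pair sounds like extra stability, but here it would cost me the product. On the point-mutant template, the uncapped three-match primer gives nothing detectable in ATP, UTP and CTP, while the two-match primer extends. A pilot with only ATP and UTP would fool me, since both extend there. Those observations are unquantified and come from a single primer pair, so I will check my exact grid mix on the gel, expecting some read-through. I will order the primer that pairs with just the first two template bases.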